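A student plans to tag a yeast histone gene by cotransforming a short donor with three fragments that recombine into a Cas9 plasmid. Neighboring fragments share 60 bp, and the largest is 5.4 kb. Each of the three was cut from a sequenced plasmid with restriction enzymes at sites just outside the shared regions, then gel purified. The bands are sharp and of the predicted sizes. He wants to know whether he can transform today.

**When can a correctly sized band hide missing overlaps?**

This can happen with long PCR products whose overlaps come from primer tails. Those warrant re-amplification with short terminal primers, and another polymerase if they fail.

**Does that concern apply to his 5.4 kb fragment?**

It does not. The fragment was excised from verified plasmid DNA with both overlaps inside the cuts, so its ends never depended on PCR.

**What should he do?**

He should transform today, using about 50 fmol per plasmid fragment and 500–1000 ng of donor, then genotype colonies as usual.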